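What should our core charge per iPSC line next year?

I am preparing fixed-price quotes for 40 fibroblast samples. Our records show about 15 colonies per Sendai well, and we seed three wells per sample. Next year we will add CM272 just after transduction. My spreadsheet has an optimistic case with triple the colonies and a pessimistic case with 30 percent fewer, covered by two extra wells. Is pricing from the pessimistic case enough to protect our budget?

No, because the real downside is zero colonies and paying to repeat all 40 derivations, perhaps after using up your clients' cells.

The threefold gain belongs to lentiviral and episomal reprogramming. Sendai differs because it has to copy its RNA continually inside the cell. CM272 raises the fibroblasts' interferon defences, which is probably why adding it after transduction can end in complete failure. The compound cannot reprogram anything alone, so two more treated wells may simply add to the bill.

Quote for Sendai without the additive. Your records support about 45 colonies from three wells. Add up vector, culture, labour and characterisation costs for such runs, including failed attempts, and divide by the lines delivered. If you want an integration-free service that uses CM272, develop an episomal protocol with treatment after transfection and price it from its own yields.

The incompatibility has not been widely confirmed, so you could budget a development test of three treated and three vehicle wells. Follow OAS1, MX1, MX2, vector RNA and viability early, then count colonies around day 30. Promise no client a line from those treated wells.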